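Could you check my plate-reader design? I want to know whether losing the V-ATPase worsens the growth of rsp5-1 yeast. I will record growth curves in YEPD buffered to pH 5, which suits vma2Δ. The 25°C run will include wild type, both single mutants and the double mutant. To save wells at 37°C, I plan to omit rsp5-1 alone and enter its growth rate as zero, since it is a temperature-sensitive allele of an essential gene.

Put rsp5-1 back in the 37°C run. On rich plates buffered to pH 5, it grows at that temperature, while rsp5-1 vma2Δ grows very poorly. Liquid cultures could well show the same pattern. Entering zero would make a nearly flat double-mutant curve look like ordinary heat sensitivity, and you would miss the interaction.

1. Check your strain on agar before booking the reader. Prepare unbuffered YEPD and YEPD buffered to pH 5 with 50 mM potassium succinate and potassium phosphate. If your buffer differs, include it too. Spot ten-fold dilutions of rsp5-1 and wild type, and incubate at 25°C and 37°C for at least three days. Mutant growth at 37°C on buffered agar alone shows suppression by the medium.

2. Isolate several independent double-mutant spores at 25°C, and grow all starter cultures at that temperature.

3. Load wild type, both single mutants and the double mutants into the same microplate in pH 5 medium, at equal starting densities. Add wild type and rsp5-1 in unbuffered YEPD to see whether the rescue carries over to your wells. Use this layout at both temperatures.

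4. Compare each double mutant with the measured curves of both single mutants from the same run. The rescued rsp5-1 strain need not match wild type. You are looking for a defect beyond what the two single-mutant defects account for. Confirm it by spotting all four genotypes together on pH 5 agar at both temperatures.

5. If you also want to claim that Rsp5 is inactive at 37°C, assay ubiquitination of a relevant substrate, shifting the controls in parallel. A growth curve cannot tell you whether that function is normal.

If wells are short, drop a technical replicate and give the space to rsp5-1 at 37°C.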